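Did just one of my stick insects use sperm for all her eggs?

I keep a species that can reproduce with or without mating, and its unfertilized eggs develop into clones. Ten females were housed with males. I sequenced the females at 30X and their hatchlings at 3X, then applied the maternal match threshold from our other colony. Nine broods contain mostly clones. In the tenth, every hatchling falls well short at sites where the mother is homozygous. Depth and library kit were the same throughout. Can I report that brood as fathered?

The telling detail is that an entire brood fails and you have no shallow library from its mother. You therefore don't know what her clone would score. Some genotypes mismatch their own DNA enough to imitate a father's contribution, even with the same ploidy, depth and kit as their relatives. Evidence for this is limited and comes from plants, so test it directly and leave the brood unclassified meanwhile.

Make one to three new libraries from each female and sequence them at 3X, just as you did the hatchlings. Subsampling the 30X reads won't capture library variation. Filter everything alike, keeping confident biallelic SNPs with at least 10–12 reads, one per kilobase. Score homozygous and heterozygous maternal sites separately, with at least 50 of each, and plot by female.

If the tenth female's replicates sit as low as her hatchlings, you have no evidence of paternal alleles, and she needs her own baseline. If they agree with the other females' replicates, use fifth-percentile cutoffs from the pooled controls. Hatchlings failing both were then probably fathered.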